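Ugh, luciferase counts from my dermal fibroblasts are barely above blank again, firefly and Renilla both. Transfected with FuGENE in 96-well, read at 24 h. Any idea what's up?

My best bet is poor transfection. With both luciferases near blank, the problem is upstream of your promoter, and primary dermal fibroblasts often take up very little DNA with FuGENE. A 96-well leaves few cells to supply the signal.

The quickest check is to transfect a GFP plasmid and your reporter mix into fibroblasts and 293T cells side by side. If only the 293Ts work, it's delivery. If they are green but give no counts, suspect the reporter DNA, lysis or reader, and try fresh substrates with a known positive lysate. If nothing works, check the DNA on a gel and try fresh FuGENE.

For delivery, nucleofection is the most dependable fix. To stay with reagents, use low-passage, dividing cells at 70 to 80% confluence and compare Lipofectamine 3000 with FuGENE at 2:1, 3:1 and 4:1 (µL per µg). Use about 100 ng of endotoxin-free DNA per well, with complexes made in serum-free medium. If these reporters will be a long-term project, lentivirus is a good fallback.

You can also gain signal by reading at 48 h and moving to 24-well plates with 500 ng DNA. Lyse in 50 to 100 µL for 15 minutes with rocking, then read 20 µL in a white plate. If your Renilla is TK-driven, SV40 usually gives more counts.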